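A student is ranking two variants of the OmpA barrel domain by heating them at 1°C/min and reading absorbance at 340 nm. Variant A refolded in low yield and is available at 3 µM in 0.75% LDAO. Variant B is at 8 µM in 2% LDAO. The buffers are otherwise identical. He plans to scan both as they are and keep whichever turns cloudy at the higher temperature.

Question 1. What are the detergent-to-protein ratios, and do they justify his plan?

Answer. Since 1% LDAO is about 43 mM, the ratios are 32.25 mM/0.003 mM and 86 mM/0.008 mM, both 10,750. The plan is still unsound. Increasing both components can lift the midpoint, so B could win through sample composition alone. Apparently the detergent's benefit exceeds the cost of crowding in more protein, and a large surplus of micelles does not guarantee that this benefit has leveled off.

Question 2. Which measurements would reveal such an effect?

Answer. Using B, he should scan 2 to 10 µM protein at 1% LDAO, and separately 1.5 to 12 µM with the ratio held at 10,750. Midpoints may decrease along the first series yet increase along the second, so neither substitutes for the other. This behavior is documented for only one barrel, and he must measure its size here.

Question 3. How should he make the final ranking?

Answer. He should choose one condition with good folding and complete transitions, perhaps 2.5 µM, 1% LDAO and 1°C/min, and use it for independent refoldings of both variants.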